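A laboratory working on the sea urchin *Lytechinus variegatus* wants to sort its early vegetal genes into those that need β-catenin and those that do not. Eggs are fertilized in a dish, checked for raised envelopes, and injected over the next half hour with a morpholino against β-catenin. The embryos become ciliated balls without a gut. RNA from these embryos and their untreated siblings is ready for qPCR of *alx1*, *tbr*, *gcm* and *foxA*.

The sperm went in before the morpholino. Fertilization sets off a burst of β-catenin translation, and a morpholino leaves finished protein untouched. In *Paracentrotus lividus*, about 20 minutes of production activates skeletogenic genes at roughly control qPCR levels, although the embryo still becomes animalized. Blocking before fertilization abolishes that expression. A gutless ball therefore cannot prove that the earliest input was removed, and unchanged *alx1* in this RNA would be inconclusive.

Proceed as follows, giving priority to the first step.

1. Inject unfertilized eggs, then add sperm. Keep untreated siblings, and inject another group 20 minutes after fertilization.
2. If timing also matters, load eggs with morpholino paired to a complementary photocleavable oligonucleotide. Free it with 365 nm light before fertilization, minutes afterward, and at intervals through blastula stages.
3. Confirm that the earliest release mimics plain morpholino and silences a reporter bearing the target site. Include light-only embryos and injected embryos kept unexposed, some of which may gastrulate late.
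4. Collect late blastulae to assess activation and mesenchyme blastulae to assess maintenance.
5. Measure all four genes. A drop of more than twofold in *foxA* and *gcm* shows that the reagent works even where skeletogenic transcripts hold steady.
6. Examine *tbr* by in situ hybridization. A normal total can conceal fewer, scattered cells that stay in the epithelium.

Score a gene lost only after the earliest block as dependent, with a brief production requirement. The first release that permits normal expression gives an upper bound on that requirement.

The 20-minute figure rests on lightly replicated photorelease work in one species, and reductions under twofold remain possible. Its extension to direct injection is an inference, so establish the interval in *Lytechinus* at your own temperature. It describes synthesis only and does not apply to reagents that trap or destroy existing protein.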